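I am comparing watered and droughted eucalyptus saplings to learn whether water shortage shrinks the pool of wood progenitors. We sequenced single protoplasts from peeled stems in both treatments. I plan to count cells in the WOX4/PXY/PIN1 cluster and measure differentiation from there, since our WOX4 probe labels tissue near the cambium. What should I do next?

A quick count could report a change in rays as a change in progenitors. Peeling discards most initials, leaving ray parenchyma as a possible source of both those transcripts and your probe signal.

Microdissect and sequence rays, vessels and fibers first. Match clusters by whole-transcriptome correlation and overlap of upregulated genes, requiring agreement. If your cluster matches rays, count it as an endpoint and point development toward it.

This concern comes from poplar, and other groups' results are mixed, so use that comparison to check whether it applies to eucalyptus.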